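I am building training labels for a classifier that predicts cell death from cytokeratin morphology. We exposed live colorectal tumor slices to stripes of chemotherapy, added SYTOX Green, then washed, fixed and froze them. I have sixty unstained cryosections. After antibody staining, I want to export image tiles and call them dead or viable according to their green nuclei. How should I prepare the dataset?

Take your death labels from scans made while the sections are still dry. Once liquid touches them, SYTOX Green can reach all nuclei, so labels collected after staining could teach the classifier that viable cells were dead. Even a quick scan in PBS is unsafe.

Dry the slides away from light and scan them bare. Next, stain for cytokeratin, rescan, and register each pair using outlines and tears. Label tiles from the first scan only. Evidence for this effect is qualitative, so compare one spare section dry and wet.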